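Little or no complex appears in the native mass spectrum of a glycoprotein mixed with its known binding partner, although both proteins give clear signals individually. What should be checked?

First check that the complex forms in the solution you are spraying. Compare the concentrations with the Kd: at 1 µM of each protein, a Kd of 10 µM gives only about 8% bound. Try 5 µM glycoprotein with a one- to fivefold ratio of partner in 150 to 200 mM ammonium acetate near pH 7, measuring concentrations after buffer exchange and incubating for 15 to 30 minutes. Restore any essential cofactor, such as 50 to 100 µM calcium acetate for a calcium-dependent interaction.

Next, consider whether the complex is being lost in the instrument. Settings that suit the free proteins may transmit it poorly or break it apart. Extend the m/z range, tune for higher mass, raise the backing or collision gas pressure, and step the activation up from a low value. Too little leaves an unresolved hump, while too much causes dissociation, often with highly charged monomers at low m/z. A known complex of similar size, such as alcohol dehydrogenase tetramer, is a useful control.

The complex may also be present but spread over so many glycoforms that it disappears into the baseline. Inspect the raw spectrum, since deconvolution can miss it. Isolate a wide window where the complex should be and activate it, because release of either partner is good evidence of binding. Sialidase treatment often sharpens the peaks, provided sialic acid is not needed for the interaction.

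Finally, a clean spectrum does not prove that a protein is active. Check for the right construct, clipping, an obstructing tag and suitable glycosylation, and try a fresh aliquot.

The quickest way to separate these causes is to run the same mixture by mass photometry for tight binding, or by SEC or native PAGE, in both ammonium acetate and the usual binding buffer. Binding in both points to the measurement, binding only in the usual buffer points to solution conditions, and neither suggests inactive protein or weak affinity, which SPR or BLI can resolve.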